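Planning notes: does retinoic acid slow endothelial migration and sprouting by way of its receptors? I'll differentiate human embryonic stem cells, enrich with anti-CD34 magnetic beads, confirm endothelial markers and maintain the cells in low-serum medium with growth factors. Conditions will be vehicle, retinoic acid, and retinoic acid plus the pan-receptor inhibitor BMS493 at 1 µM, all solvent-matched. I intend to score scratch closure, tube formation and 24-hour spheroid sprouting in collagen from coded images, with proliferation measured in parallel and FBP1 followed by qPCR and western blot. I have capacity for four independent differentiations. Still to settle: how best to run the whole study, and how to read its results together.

A cell meeting retinoic acid takes it up within minutes, but needs hours to change transcription and longer to change its proteins. A scratched cell starts moving almost immediately, and tubes form largely within the first several hours. Dosing only at the start would therefore measure partly unresponsive cells. Pretreatment for roughly 24 to 48 hours, continued through spheroid formation, embedding and each assay, avoids this. Brief washes and transfers should not erase the transcriptional response.

The cell's exposure can also fade, since retinoic acid is light-sensitive, sticks to plastic in low-protein medium and induces its own breakdown. Subdued light, constant serum and daily replacement should keep this minor, with RARB or CYP26A1 induction confirming the response at assay time. Early-passage cells, checked then for CD31 and VE-cadherin, would also show that endothelial identity has persisted.

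A cell receiving BMS493 experiences more than loss of the added signal, because this inverse agonist also represses basal receptor activity. If it increases movement independently, apparent rescue could be two opposing effects, so a BMS493-only arm is worth including.

The study is sound with these details settled. A pilot should select the lowest effective retinoic acid dose, perhaps 0.1 to 1 µM, whose target induction is blocked by 1 µM BMS493 added an hour earlier. All four arms should run within each differentiation, with equal viable cell numbers, scratches read at about 12 hours, tubes at 6 to 12 hours and sprouts at 24 hours. Slower closure and shorter sprouts, with preserved viability and little proliferation change, would support reduced motility, with tubes as supporting evidence. Loss of that effect in BMS493, judged against BMS493 alone, would establish receptor dependence. FBP1 changing and reversing in parallel would make it a candidate mediator, whose necessity would require a knockdown or restoration experiment.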